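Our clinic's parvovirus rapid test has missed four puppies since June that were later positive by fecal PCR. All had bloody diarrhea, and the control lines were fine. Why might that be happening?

Most likely you're seeing the test's limited sensitivity. Rapid tests need far more virus than PCR and can miss half of PCR-positive cases. The control line only shows that the device ran.

1. There may have been too little free antigen. Shedding falls within days, diarrhea dilutes it, and the puppy's antibodies mask it. Retesting the next day sometimes catches early cases, but PCR is more dependable.
2. Sampling may have been thin, especially if staff changed in June. Coat the swab well with fresh feces rather than mostly blood or mucus, and time the reading.
3. The kits may be from a weak lot or damaged by summer heat. Check lot numbers, expiry dates and storage, and replace suspect stock.
4. PCR may have detected vaccine virus in puppies given a live vaccine within about four weeks. Ask the laboratory for viral load and vaccine versus field typing, and look for other causes if the load is low.

The quickest check is to run a known antigen-positive sample on your current lot and a new one. If only yours fails, contact the manufacturer. If both detect it, low antigen or sampling is likelier. A new variant is unlikely, since these tests generally detect 2a, 2b and 2c.

Meanwhile, isolate and treat suspicious puppies despite a negative result, and send feces for PCR. Neutropenia on a blood count supports parvovirus while you wait.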